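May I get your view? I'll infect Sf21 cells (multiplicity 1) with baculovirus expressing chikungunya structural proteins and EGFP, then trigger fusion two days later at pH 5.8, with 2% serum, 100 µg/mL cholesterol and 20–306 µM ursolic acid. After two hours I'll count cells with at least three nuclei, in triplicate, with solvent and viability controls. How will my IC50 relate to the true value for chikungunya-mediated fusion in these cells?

The first consideration is that infected Sf21 cells display baculovirus GP64 as well as the chikungunya glycoproteins, and GP64 is itself an acid-triggered fusogen. If it produced a substantial share of the syncytia, the curve would blend two drug sensitivities or level off above zero. However, GP64 generally needs a pH of about 5.5 or below for appreciable cell fusion, whereas chikungunya E1 is triggered at around pH 6 and is helped by the added cholesterol. At pH 5.8, the assay sits in the window that favours E1, so the GP64 contribution should be small. The margin is narrow enough to warrant checking the pH of the complete medium, and an EGFP-only baculovirus would confirm the low background.

The second consideration is how much ursolic acid is available. It is very hydrophobic, and at these doses much of it will associate with serum protein, cholesterol or membranes, with precipitation possible towards the top of the range. The free concentration may therefore be far below the amount added. This matters greatly when comparing with another medium or a binding constant, but much less for an IC50 defined as the added dose that halves fusion under these conditions. Visibly precipitated doses should be left out of the fit, and the viability controls will identify any where cell damage mimics inhibition.

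Finally, counting multinucleated cells can understate fusion when syncytia merge into a few giant ones. That requires extensive fusion, and should be a modest effect over two hours if the solvent controls still show discrete syncytia. Recording the fraction of nuclei within syncytia would cover that case.

The measured IC50 should therefore approximate the true value for chikungunya-mediated fusion in these cells, without a substantial shift from GP64. It should be reported as a nominal concentration at pH 5.8 with 2% serum and 100 µg/mL cholesterol, provided the midpoint falls among soluble, non-toxic doses.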